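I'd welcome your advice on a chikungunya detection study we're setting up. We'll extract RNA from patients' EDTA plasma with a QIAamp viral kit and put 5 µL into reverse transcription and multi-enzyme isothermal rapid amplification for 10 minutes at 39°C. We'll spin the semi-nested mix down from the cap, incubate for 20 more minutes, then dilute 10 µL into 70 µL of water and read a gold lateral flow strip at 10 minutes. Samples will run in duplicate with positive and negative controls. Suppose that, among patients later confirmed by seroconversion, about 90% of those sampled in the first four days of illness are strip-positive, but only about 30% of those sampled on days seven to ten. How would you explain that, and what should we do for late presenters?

The main comparison is between circulating RNA and the amount a reaction needs. Assuming 140 µL of plasma is eluted in 60 µL, each reaction samples about 12 µL of plasma. A rough detection limit of 10 to 100 copies then corresponds to 1,000 to 10,000 copies per mL. Early chikungunya viraemia commonly reaches a million to a billion copies per mL, but falls to around or below that limit after about a week, as antibodies appear.

Inhibitor carryover could hide weak positives. However, the column washes remove nearly all albumin, EDTA and medicines. EDTA starts at roughly 5 mM, so even 1% carryover would be trivial beside the reaction's roughly 10 mM or more of magnesium. Early and late samples also receive identical processing, and modest inhibition would be small beside a thousandfold or greater fall in RNA.

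The drop from 90% to 30% is therefore best explained by normal clearance of viraemia. For patients presenting from about day five, add chikungunya IgM testing, and rely mainly on serology after day seven. If that is negative or equivocal, collect convalescent serum two to three weeks later for seroconversion or a fourfold IgG rise. A late positive strip remains informative, but a late negative does not exclude infection.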